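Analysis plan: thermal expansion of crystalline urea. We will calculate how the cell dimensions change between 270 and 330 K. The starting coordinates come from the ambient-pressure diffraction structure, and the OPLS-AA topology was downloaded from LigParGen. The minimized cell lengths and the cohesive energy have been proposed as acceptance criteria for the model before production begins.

First, we will run a 5 × 5 × 5 supercell for at least 10 ns at 300 K and 1 bar, scaling each axis independently, and inspect whether the packing survives. Tabulated OPLS-AA will run alongside as a control, because LigParGen calculates its own charges and is effectively another force field. Expect it to turn urea into a dense amorphous solid, probably because those charges are much stronger. Both proposed criteria can pass despite that collapse, so only a model that retains the experimental packing will enter production.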